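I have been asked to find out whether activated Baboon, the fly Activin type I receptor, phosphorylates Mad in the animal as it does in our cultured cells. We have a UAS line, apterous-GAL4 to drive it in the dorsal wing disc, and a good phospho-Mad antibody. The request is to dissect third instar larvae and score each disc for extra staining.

My score sheet needs a column for lost staining too. The cultured cells had almost no phospho-Mad to lose, but the disc already makes it through Thickveins, which shares the type II receptor Punt with Baboon.

What I see will be the surviving Thickveins signal plus Baboon's direct output, so I should predict each separately. Direct output should be small because Baboon prefers dSmad2. The Thickveins signal could shrink if excess Baboon ties up Punt. Dorsal staining may therefore fall below normal.

I'll mark the driver domain with GFP and look for loss near the central stripe and gain at the flanks. The ventral half will tell me whether the stain worked, and Thickveins RNAi will show what real loss looks like.

The most useful extra cross adds UAS-Punt, alongside a Punt-only control. Recovery or overshoot specific to the combination would fit titration, although Punt might simply strengthen Baboon itself. To answer the original question, I'll deplete dSmad2 with and without the transgene, then see whether any added signal survives Thickveins knockdown.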